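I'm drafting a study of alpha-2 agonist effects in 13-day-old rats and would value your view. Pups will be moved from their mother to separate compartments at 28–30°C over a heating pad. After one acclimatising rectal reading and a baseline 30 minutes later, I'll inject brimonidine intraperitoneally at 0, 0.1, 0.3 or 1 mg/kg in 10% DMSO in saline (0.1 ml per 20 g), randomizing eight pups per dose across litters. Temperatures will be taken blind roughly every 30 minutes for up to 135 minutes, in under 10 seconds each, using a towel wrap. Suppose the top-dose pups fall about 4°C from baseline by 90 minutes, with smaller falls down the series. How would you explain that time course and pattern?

The obvious reading is dose-dependent hypothermia from alpha-2 receptor activation. Brimonidine reduces central sympathetic drive, including the drive to brown fat, on which pups this age rely heavily for heat. Sedation lowers heat production further. Absorption takes some time, and the body then loses stored heat gradually, so a fall developing over 90 minutes makes sense.

Could separation, handling or the DMSO be cooling them instead? Pups do lose heat easily, but yours are kept warm, have settled before baseline and are handled for only seconds. The DMSO comes to about 0.5 ml/kg, which is unlikely to cause anything approaching a 4°C fall. More decisively, every group, including the zero dose, gets the same solvent, separation and probing. Those might shift all the curves a little, but they cannot order the falls by dose in randomized pups read blind.

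So the drug explanation holds. Report each dose's change relative to vehicle at matching times, and describe it as progressive, dose-dependent hypothermia consistent with suppressed thermogenesis.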